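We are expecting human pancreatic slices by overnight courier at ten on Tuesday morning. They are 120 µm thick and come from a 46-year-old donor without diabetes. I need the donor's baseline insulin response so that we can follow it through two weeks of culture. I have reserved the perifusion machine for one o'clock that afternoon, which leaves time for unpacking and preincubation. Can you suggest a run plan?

Move the booking to Wednesday. Cutting, and probably shipping, temporarily weakens glucose-stimulated secretion, and a few hours in buffer seem insufficient to reverse that. Tuesday's value would probably understate your donor and flatter your cultures.

On arrival, start a 24-hour rest on collagen- and fibronectin-coated, gas-permeable perfluorocarbon dishes, since submerged transwells risk hypoxia. Put up to three slices in each 35 mm dish with 1 mL of slice medium containing 5.5 mM glucose and protease inhibitors. Keep them humidified at 30 °C in atmospheric oxygen, and feed every 8–12 hours.

On Wednesday, shake them in Krebs buffer with 3 mM glucose at 37 °C for 60–90 minutes. Flush three or four per chamber for 90 minutes at 100 µL/min. Sample each minute through 3, 16.7 and 3 mM glucose, then 30 mM KCl. Divide each fraction by mean basal insulin, and use the area under that curve as this donor's reference.

Recovery after shipping is inferred rather than established. If you can spare slices, run a matched set on Tuesday to check.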